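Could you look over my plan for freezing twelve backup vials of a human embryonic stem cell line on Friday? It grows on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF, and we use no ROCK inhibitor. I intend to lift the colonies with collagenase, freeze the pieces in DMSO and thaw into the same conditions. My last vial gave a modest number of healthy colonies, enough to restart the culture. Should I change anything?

Your feeders are mouse fibroblasts, so the conventional plan is right. Accutase single cells can outyield collagenase clumps when a line is adapted to inactivated human mesenchymal feeders without bFGF, where adding the factor actually hinders recovery. That gives no reason to alter your system. Harvest with collagenase, pipette lightly to keep the pieces intact, and freeze by your usual DMSO procedure. Thaw onto fresh mouse feeders and keep the bFGF, which they require to hold the stem cells undifferentiated. Test one vial before discarding the running culture.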